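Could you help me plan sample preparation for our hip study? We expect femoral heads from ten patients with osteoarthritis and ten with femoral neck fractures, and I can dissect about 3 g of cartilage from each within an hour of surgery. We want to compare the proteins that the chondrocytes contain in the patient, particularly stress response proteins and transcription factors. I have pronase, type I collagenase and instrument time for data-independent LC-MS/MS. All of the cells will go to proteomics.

The decision that matters most is to fix the cartilage lightly before digesting it. Living chondrocytes react to isolation, pushing stress proteins such as HMOX1 sharply up and FOXO1 and FOXO3 down, which would distort just what you care about. A short digest with a translation blocker still permits signaling and the loss of short-lived proteins.

1. Immediately place about 1.5 g of fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. The tissue will still release cells. Avoid histology's 4%, which may hinder digestion and extraction.
2. Prepare both enzymes in high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin.
3. Incubate at 37°C in 0.1% pronase for 1 hour, then overnight in 0.1% type I collagenase with agitation.
4. Filter at 100 µm and spin at roughly 300 × g for 5 minutes. Wash away serum and enzymes thoroughly with PBS, snap-freeze, and keep at −80°C.
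5. Extract with 5% SDS in 50 mM triethylammonium bicarbonate, adding protease inhibitors and nuclease. Reduce, alkylate, acidify and load onto S-Traps. Use trypsin at 1:10 by weight for 2 hours at 47°C. Expect to quantify around 7,000 proteins.

Pilot this on several hips, fixing half of each sample before digestion and half afterward. Run paired tests on log2 intensities, requiring a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. The halves fixed first should keep BNIP3 and CDKN1C and contain far less HMOX1, NOS2 and MMP3. Otherwise, fix sooner and cut smaller pieces. Judge this by protein, since RNA occasionally moves the other way.

Describe your data as approximating the state in the joint. The approach has not been compared directly with undigested proteomes or short inhibitor-treated digests, and the enzymes may still clip surface proteins.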